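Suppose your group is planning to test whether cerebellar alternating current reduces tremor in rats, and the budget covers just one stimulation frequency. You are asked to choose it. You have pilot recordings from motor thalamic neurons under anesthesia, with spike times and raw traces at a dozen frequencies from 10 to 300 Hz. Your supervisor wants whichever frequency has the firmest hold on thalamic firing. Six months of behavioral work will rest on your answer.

You will be tempted to pick the highest average phase-locking value. But think about the folds of the cerebellum. Purkinje cells face different ways, and that is probably why thalamic cells often fire at two phases half a cycle apart. Average those phase vectors and they cancel. Worse, this happens most around the most effective frequencies, roughly 100 Hz in anesthetized rats. Your curve could sag exactly where you should be stimulating.

So here is the procedure. Clean the traces by subtracting a moving cycle-averaged artifact template, because a notch leaves harmonics. Compare spike waveforms across phases, since losing spikes at both current extremes can counterfeit two peaks. Then draw a phase histogram for each neuron at each frequency.

Now comes the step that can change your choice. From the N phases, compute PLV1 = |mean(exp(iθ))|, and also PLV2 = |mean(exp(2iθ))|. Double zero degrees, double 180, and you land in the same place. Judge responsiveness by whichever score is larger.

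For independent spikes, that maximum passes 2.3/√N by chance about one time in a hundred. You are testing twelve frequencies, so use a conservative 4.2/√N, and see whether moving the cutoff changes your recommendation. Bursts can raise the chance level, so check it with false cycle lengths unrelated to the stimulus or its harmonics.

Call a significant response bimodal only when PLV2 beats PLV1. That describes its shape and does not prove any wiring. Plot each peak's unwrapped phase in radians against frequency, and divide the slope by 2π. You should get a delay of around 5 ms.

Finally, plot both tuning curves and the bimodal fraction, and choose where many cells respond and lock strongly. Remember that peaks must be half as wide to earn the same score on PLV2. And because tuning may shift without anesthesia, confirm your choice in awake rats before committing those six months.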